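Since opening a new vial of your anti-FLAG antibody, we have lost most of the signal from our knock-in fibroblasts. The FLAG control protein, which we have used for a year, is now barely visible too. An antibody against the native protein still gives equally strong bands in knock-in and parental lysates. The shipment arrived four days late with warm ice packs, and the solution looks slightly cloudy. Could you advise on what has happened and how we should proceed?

The new vial was most likely damaged in transit and should be replaced. Losing the FLAG control signal points to detection, while the unchanged native bands show that your cells still make the protein. Cloudiness suggests aggregation or microbial growth, so please stop using this vial.

To request a replacement, send us the order and lot numbers, delivery date, a photograph of the vial, and blots from before and after the change. Ask for a different lot if available, shipped early in the week.

If you have any old antibody or can borrow another anti-FLAG, compare it with the new vial on duplicate strips carrying control protein, knock-in and parental lysates. Use the same dilution, secondary and detection reagents. If only the new vial fails, that confirms the cause. If both fail, try fresh secondary and check its species specificity, especially if your native antibody uses a different one. Spotting a little primary directly onto nitrocellulose tests the secondary quickly.

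Meanwhile, keep lysates at −80°C and use the native antibody for expression measurements. There is no reason to rederive the cells, and your existing membranes can probably be reprobed. When the replacement arrives, check that it is clear, store it as the datasheet directs, and test it on the control protein at your usual dilution before using valuable samples.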